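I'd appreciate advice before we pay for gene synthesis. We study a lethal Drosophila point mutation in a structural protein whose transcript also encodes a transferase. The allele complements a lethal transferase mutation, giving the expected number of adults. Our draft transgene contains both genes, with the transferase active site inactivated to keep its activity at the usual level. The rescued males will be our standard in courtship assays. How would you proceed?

First, put the active site back. Your draft assumes that the mutant chromosome supplies a full dose of transferase, but one base change can reduce both products of a shared transcript. Complementation shows only that there is enough enzyme for survival. Courtship may need more, and an inactive copy cannot make up the difference.

Synthesize the natural two-gene fragment under a promoter with a record of rescue. Keep your draft for working out which protein causes which phenotype.

Next, find out whether this allele lowers the transferase, because there is too little evidence to predict it. Run replicated westerns on control, mutant and rescued animals before the lethal stage. Express transferase relative to a loading control, then as a fraction of the control animals' value.

Record abnormalities in all newly emerged adults before choosing males, since picking tidy ones conceals incomplete rescue. Require courtship to match wild type of the same background.

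Finally, address your dosage worry directly by comparing wild-type flies bearing zero, one and two copies, alongside controls for the landing site.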